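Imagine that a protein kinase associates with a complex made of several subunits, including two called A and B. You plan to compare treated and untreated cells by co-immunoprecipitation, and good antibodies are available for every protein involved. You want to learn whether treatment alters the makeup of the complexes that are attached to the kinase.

**1. Which bait comes first?**

Use an antibody against the total kinase, with an IgG control.

**2. Why not rely on a subunit?**

It can miss the change. CBAP knockout in Jurkat cells increases TSC1 in pan-Akt pulldowns without altering TSC subunit pulldowns. This advantage is unproven for other kinases, so check a subunit alongside if material allows.

**3. How do you read the blot?**

Measure the kinase, A and B. If both subunits drop together, report reduced binding. If A/B moves while B/kinase stays constant, report changed composition, even when the subunit pulldown shows nothing.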